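One mild amino acid change in a cullin, the scaffold of a complex that tags proteins for destruction, can leave assembly looking normal. Yet the target protein survives, probably in part because the complex grips it poorly. An assembly test passes a defective machine.

When broth is heated to turn canadine into berberine, the starting compound vanishes long before the product finishes forming, probably because material waits in intermediates. Both measurements confirm an early requirement and are silent about later ones.

**Exercise**

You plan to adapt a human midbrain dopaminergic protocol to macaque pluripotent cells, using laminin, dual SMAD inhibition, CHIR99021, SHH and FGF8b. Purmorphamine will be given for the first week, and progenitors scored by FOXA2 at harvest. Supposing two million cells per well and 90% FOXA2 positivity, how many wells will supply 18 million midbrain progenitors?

**Solution**

The obvious calculation treats an early marker as the finished product, which inflates yield whenever later steps lag. FOXA2 corresponds to complex assembly or vanished canadine, and EN1 co-expression to target destruction or berberine. Ten wells is therefore only a minimum. If just 30% of cells had full midbrain identity, you would need thirty.

In human cultures, stopping purmorphamine early can leave EN1 low, and continuing it can raise EN1 without changing FOXA2, LMX1A or OTX2 percentages. The reason is unknown, and macaque cells need their own test.

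Compare one week of purmorphamine with 2 µM from day 1 through patterning, in at least three differentiations with the same harvest day and WNT and FGF8 settings. Choose by the EN1/LMX1A double-positive fraction, checking that FOXA2 and OTX2 persist. Then divide 18 million by the measured double-positive cells per well.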